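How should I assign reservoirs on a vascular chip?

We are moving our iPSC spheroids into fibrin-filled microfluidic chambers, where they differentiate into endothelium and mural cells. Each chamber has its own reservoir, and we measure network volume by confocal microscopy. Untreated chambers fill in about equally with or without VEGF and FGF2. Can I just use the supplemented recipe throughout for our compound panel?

Give each compound two sets of chambers, one basal and one with 50 ng/mL VEGF plus 20 ng/mL FGF2. Equal final volumes can conceal different origins: supplements promote outward sprouting, while basal networks start inside the spheroids. A compound can wipe out vessels in one medium yet spare them in the other, so either recipe alone can miss it. Normalize to vehicle chambers fed the same recipe and count hits from both sets. Chips may behave differently from ordinary gels, so check for the sprouting difference around day 6.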